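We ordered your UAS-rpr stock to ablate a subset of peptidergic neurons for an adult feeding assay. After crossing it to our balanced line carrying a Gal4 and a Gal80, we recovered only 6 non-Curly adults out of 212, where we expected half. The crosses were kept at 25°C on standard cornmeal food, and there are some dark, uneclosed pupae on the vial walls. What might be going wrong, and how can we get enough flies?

Most likely rpr is killing cells needed for development that your Gal80 doesn't fully protect, possibly ecdysis neurons. Open some dark pupae, as fully formed adults suggest failed eclosion.

- Restrict ablation to adults with tub-Gal80ts. Rear at 18°C, shift adults to 29 to 30°C for about a week alongside controls, and confirm cell loss by staining. If your Gal80 is already temperature sensitive, 25°C allows leak, so just rear cooler.
- Cross your line to UAS-GFP to check for broad pupal expression or lost Gal80, and rebuild it if needed. Even an intact CCAP-Gal80 can leave Gal4 partly active in the CCAP ecdysis neurons of abdominal neuromeres 1 to 4. If they show GFP, try Burs-Gal80 or Pburs-Gal80, since they also express bursicon. Recheck GFP, as suppression may vary by driver.
- Outcross each parent to w1118 to exclude lethality independent of ablation.

If adult neurons resist rpr, add hid or silence with Kir2.1 under the same temperature control. Avoid assaying the six survivors, which may have escaped ablation.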